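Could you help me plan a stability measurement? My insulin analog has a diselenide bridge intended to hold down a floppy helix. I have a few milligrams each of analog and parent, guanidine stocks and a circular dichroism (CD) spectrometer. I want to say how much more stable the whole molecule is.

Most people would fit both guanidine curves to two states and quote the difference, ΔΔG. In glargine bridged this way, however, that predicts about fivefold slower hydrogen exchange, while the most protected core amide barely slows. The fit might exaggerate the gain, or partial openings might conceal it from exchange.

Measure core amide exchange by NMR too, matching buffer, pH and temperature across both methods and proteins, and minimizing dimers. Compare k(parent)/k(analog) with exp(ΔΔG/RT). If they agree within error, keep the CD value. If slowing falls well short, report both estimates and call neither global.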